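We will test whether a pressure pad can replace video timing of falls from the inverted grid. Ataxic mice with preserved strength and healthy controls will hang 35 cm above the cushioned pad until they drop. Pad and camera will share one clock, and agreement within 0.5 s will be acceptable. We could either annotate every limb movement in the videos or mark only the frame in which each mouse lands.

Drift between instruments is the obvious objection, and the shared clock removes it.

Reducing a complex performance to its endpoint can hide differences in how it was achieved. Able animals probably have support to spare, and so behave differently well before they fail. Healthy mice often free their hindlimbs, while ataxic mice hold on and pause, with much the same fall times. That would matter if you were grading coordination.

Your question, however, is whether two devices give the same time for the same landing. Controls may well hang by their forelimbs, but at this height they cannot touch the pad, and each fall is compared with itself. Take the second option. Mark the landing frame, subtract its time from the pad's, and report the differences against your 0.5 s limit.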